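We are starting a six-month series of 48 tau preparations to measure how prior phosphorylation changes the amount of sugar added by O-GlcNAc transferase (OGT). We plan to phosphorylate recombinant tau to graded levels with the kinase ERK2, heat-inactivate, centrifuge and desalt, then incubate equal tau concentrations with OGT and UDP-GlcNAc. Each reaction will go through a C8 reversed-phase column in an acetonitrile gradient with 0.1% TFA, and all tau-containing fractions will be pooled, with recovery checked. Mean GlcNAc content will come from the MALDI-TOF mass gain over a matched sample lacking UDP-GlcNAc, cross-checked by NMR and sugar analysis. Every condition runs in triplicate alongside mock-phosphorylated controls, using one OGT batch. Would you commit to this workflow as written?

The reported value is the difference between two mean masses, divided by 203 daltons per GlcNAc. For it to reflect an effect of prior phosphorylation, the paired samples must differ only in sugar, the measured tau must represent the whole reaction, and OGT must meet comparable conditions at each phosphorylation level.

Phosphate could masquerade as sugar if ERK2 kept working during the second incubation. Heating and desalting remove kinase activity and ATP, however, and the partner lacking UDP-GlcNAc carries the same phosphate load. Desalting also clears nucleotides that might inhibit OGT.

Heating could damage or selectively precipitate many substrates. Tau is known to be disordered and to remain soluble when heated, its concentration is equalised afterwards, and the mock-phosphorylated controls share the handling. That concern falls away too.

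Chromatography could change the apparent stoichiometry if glycosylated or phosphorylated forms eluted differently and only the main peak were collected. Here every tau-containing fraction is pooled and recovery is checked, leaving little room for enrichment. Both O-GlcNAc and serine or threonine phosphates tolerate 0.1% TFA under ordinary running conditions.

The mass measurement is the last place where the number could part from the truth. Intact tau gives a broad MALDI envelope, a small sugar gain shifts it only slightly, and modified forms may ionise unequally or lose some sugar. Yet a mean does not require resolved species, the matched sample cancels shared offsets, and triplicates reveal the scatter. NMR and sugar analysis do not depend on MALDI ionisation, so a consequential bias should show up as disagreement.

Over six months, even a single OGT batch may lose activity, but the accompanying mock controls would register that loss and preserve the comparison. Redistribution among sites could go unseen in the mean, although the question concerns total sugar added, which the mean measures directly.

Each plausible route to a misleading result is already closed or exposed by the design. The lab can commit to the workflow as written with good confidence.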